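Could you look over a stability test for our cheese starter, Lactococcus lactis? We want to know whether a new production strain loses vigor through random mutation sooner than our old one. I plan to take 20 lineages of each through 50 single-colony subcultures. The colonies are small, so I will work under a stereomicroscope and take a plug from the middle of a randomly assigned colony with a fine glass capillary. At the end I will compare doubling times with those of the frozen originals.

Replace the plug with the entire colony. At a fixed age, lift it with its rim, vortex it in sterile phosphate-buffered saline until evenly dispersed, and promptly plate a dilution.

Coring repeatedly samples the starved interior, which can favor hardy, slow-growing cells, so your capillary could cause some of the lost vigor you would blame on random mutation. Sampling the margin favors fast growers instead. Treating both strains alike may not cancel this, because they could respond differently.

The effect's size in Lactococcus is unknown. To check it, keep some cored lineages alongside and compare growth and stress survival.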